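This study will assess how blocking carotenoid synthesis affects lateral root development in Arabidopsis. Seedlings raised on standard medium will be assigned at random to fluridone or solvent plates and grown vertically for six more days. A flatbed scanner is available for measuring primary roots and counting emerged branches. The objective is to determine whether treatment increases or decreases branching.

Each root will be divided at its tip position on transfer day, marked on the plate, and laterals will be counted separately above and below. Counts and lengths for each zone will be compared with the corresponding solvent zone at days three to four, with daily scans to verify that window.

We expect a true numerical increase above the mark, apparently driven by transient auxin accumulation, and a decrease below. Totals could cancel these changes, scoring new growth alone would omit the increase, and whole-root density would confound both with shortening.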